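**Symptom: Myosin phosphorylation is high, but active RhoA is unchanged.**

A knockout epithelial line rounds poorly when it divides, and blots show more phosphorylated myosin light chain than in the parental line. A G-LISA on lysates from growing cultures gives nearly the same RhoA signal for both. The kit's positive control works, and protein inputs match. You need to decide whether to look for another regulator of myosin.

Each lysate pools cells from every cell cycle phase, and only a minority are about to divide. A RhoA increase confined to G2, as can follow Rac1 loss, is diluted by all the others, so a flat reading does not exclude RhoA.

Repeat the assay with three subconfluent cultures per line, in constant serum and timed to finish together:

- Give one vehicle alone.
- Hold one at G1/S with two 16–18 hour blocks in 2 mM thymidine, separated by an 8–9 hour release.
- Hold one in G2 with about 9 µM RO-3306 for 16–20 hours. This sample matters most.

Confirm similar enrichment by DNA content. Lyse on ice as the block ends, because the lines may enter mitosis at different speeds once released. Equalize protein and compare genotypes within each condition in at least three independent experiments.

A gap that opens only in G2 points to excess RhoA activity before mitosis. Evidence for this timing is limited, and arrest can alter signaling, so check whether the ROCK inhibitor Y-27632 restores rounding in unsynchronized cells.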